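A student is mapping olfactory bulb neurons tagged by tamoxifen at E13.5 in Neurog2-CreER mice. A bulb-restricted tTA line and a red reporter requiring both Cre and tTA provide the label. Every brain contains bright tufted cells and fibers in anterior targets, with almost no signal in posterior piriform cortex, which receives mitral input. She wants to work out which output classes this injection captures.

Let N be the number of neurons in a class, p(t) the fraction recombining after induction at time t, and d(r) the probability that reporter r makes a recombined neuron of that class visible. The expected labeled count is

L = N × p(t) × d(r).

A mitral signal near zero can mean that either p or d is small. Additional mice estimate the same product more precisely without separating its factors. Each factor must be varied alone.

To make p large, induce at E12.5, when this driver tags mitral cells most heavily, and confirm recombination with a broadly expressed, directly Cre-dependent nuclear reporter. If red mitral axons still fail to appear, d is small and the original blank says nothing about capture.

To change d, return to E13.5 with identical drivers and dose but a tracer at another locus. Posterior axons traceable to labeled mitral cells then show that p was above zero.

If a tracer that displays mitral axons well also leaves the target empty, the restriction is credible. Until then, she should report anterior projections detected with this reporter and note that other classes may be tagged.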